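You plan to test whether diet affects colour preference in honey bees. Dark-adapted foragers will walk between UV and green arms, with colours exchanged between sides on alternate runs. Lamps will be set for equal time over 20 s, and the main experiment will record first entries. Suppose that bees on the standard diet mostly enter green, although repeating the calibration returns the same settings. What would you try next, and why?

Model answer: A side bias is the usual suspect, but it cannot favour a colour that appears equally often on both sides.

More telling is that the calibration lumps together two processes, while the experiment isolates one. A strong effect in one component can disappear when another is counted with it. For example, gene editing of a plasmid looks weak in whole zebrafish embryos, probably because untouched copies outside the nuclei are counted with edited ones inside.

Here entries are lumped with length of stay. Bees leave UV less often than green, which probably offsets a shortage of UV entries. Repeating the calibration preserves that trade, and could lead us to discard normal bees as biased.

Matching on time tends to dim the more retentive light until it loses the first choice, leaving UV with about a third. I would therefore try several brighter UV settings, keeping the experiment's trial length, and fit first-entry fraction against log ratio to find 0.5. I would test that setting on fresh bees and plot their positions every second. It should balance entries but leave excess time in UV. If both had to be even, I would switch to blue against green.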